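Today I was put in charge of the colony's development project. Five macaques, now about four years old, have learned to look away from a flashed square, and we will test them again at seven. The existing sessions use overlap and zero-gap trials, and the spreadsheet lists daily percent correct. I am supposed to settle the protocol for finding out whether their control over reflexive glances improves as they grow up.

A higher adult score could mean weaker capture, fewer lapses or just later responses. With our present timing, nearly all saccades will start over 150 ms after the cue, whereas capture should peak around 100 ms. I need early responses while these animals are still young.

I will interleave 100 ms and occasional 200 ms gaps, permit movement as soon as the fixation spot vanishes, and keep the guesses. Each monkey needs several thousand trials per age, after performance stabilizes, to limit practice effects.

Using 45° windows around goal and cue, I will plot correct / (correct + errors) against cue-to-saccade time in sliding 20 ms bins. I will fit the maximum of two sigmoids, one falling from 0.5 and one rising. My main score is the time of recovery to 75%. Capture is the mean of max(0, 0.5 − accuracy) in a fixed early window, and lapse rate is one minus that age's plateau. I will bootstrap each and see whether the animals agree.

Other labs' findings are mixed, so my pilot must show a chance baseline, a well-sampled dip and a plateau.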